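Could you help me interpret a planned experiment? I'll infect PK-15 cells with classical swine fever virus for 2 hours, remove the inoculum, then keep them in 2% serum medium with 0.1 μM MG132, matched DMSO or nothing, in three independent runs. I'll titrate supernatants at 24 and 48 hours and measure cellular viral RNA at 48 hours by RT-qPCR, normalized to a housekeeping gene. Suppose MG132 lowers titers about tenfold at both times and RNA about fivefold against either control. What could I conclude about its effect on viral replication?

I picture the cells taking up virus for two hours undisturbed, then living with partial proteasome inhibition for two days in low serum. Initial entry is largely finished before the drug arrives, but could the cells simply be too sick to produce virus?

For cell loss alone to explain a tenfold drop, I would need roughly 90% of the producing cells gone by 24 hours. That is unlikely at 0.1 μM, a low dose, and would be obvious in the monolayer. Accumulating toxicity should also tend to widen the gap by 48 hours, whereas it stays constant. Most tellingly, viral RNA falls fivefold relative to a housekeeping transcript, which already accounts for cell number. A parallel viability reading would document cell health, but I don't expect poisoning to explain this pattern.

I would conclude that MG132 suppresses viral replication in PK-15 cells, cutting infectious yield by about 90% and viral RNA accumulation by about 80%, independently of DMSO. That is consistent with proteasome activity supporting infection after initial entry. It doesn't identify the affected step, and fivefold versus tenfold is too small a difference for me to infer a separate assembly or release defect.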